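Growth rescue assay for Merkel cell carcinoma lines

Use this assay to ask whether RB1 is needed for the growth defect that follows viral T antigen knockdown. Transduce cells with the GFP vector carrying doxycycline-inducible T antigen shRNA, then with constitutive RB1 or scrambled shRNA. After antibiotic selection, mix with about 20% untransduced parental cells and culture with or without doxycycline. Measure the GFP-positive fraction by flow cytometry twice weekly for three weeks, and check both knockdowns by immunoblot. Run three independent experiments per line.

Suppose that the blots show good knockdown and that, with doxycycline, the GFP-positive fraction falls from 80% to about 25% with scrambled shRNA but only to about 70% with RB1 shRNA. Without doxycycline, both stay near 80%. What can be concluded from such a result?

If this result misled me despite good blots and flat untreated cultures, where would the error have entered? I would look first at the shared medium, because the GFP fraction reports only relative growth. Arrested cells might secrete something that affects their parental neighbours, or parental cells might support the knockdown cells.

How large would that effect need to be? With scrambled shRNA, the ratio of GFP-positive to parental cells falls from 4 to about 0.33, or twelvefold. With RB1 shRNA it falls to about 2.3, or only 1.7-fold. To create that sevenfold difference, a secreted factor would have to act selectively on one population, and do so only with doxycycline and in just one arm. Both populations bathe in the same medium, and both arms start with the same mixture, so shared factors should mostly cancel or blunt the difference. I see no reason to favour that explanation over the direct one, in which losing T antigen frees RB1 to arrest the cell.

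Could the second hairpin instead weaken T antigen knockdown, or simply make cells grow faster? Good T antigen knockdown in the RB1 arm answers the first possibility, and the steady 80% without doxycycline answers the second. An off-target effect of the RB1 hairpin is something those controls cannot see, but it would have to reverse this particular arrest by chance, when the intended target is a known binding partner of large T. I consider that unlikely, though a second hairpin would be useful confirmation.

I would conclude that RB1 is needed for most of the growth defect following T antigen knockdown in the lines tested, consistent with T antigen sustaining proliferation largely by inactivating RB1. The rescue is substantial but incomplete, and the remaining fall to 70% could reflect residual RB1 or a smaller RB1-independent effect.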